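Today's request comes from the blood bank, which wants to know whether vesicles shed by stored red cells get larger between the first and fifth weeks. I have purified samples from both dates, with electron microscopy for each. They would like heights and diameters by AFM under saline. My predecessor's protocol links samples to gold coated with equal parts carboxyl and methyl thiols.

A change in size will only show if the large vesicles reach the image intact. That makes me doubt the inherited protocol. EDC/NHS attachment to such a layer can make exosomes appear around half their size, perhaps by bursting some or selecting small ones. Both storage dates could then look alike, even after conversion to equal-volume spheres.

Counterintuitively, a polycation-based mount tends to give better coverage and taller vesicles. My recipe will be cleaved mica under 150 µL of 0.01% poly-L-lysine, followed by 150 µL of 0.2% glutaraldehyde, followed by 15 µL of sample in PBS. Every stage takes 30 minutes and ends with a thorough rinse at pH 7.2.

I will scan that day, measure roughly 100 vesicles per date, remove tip broadening from the widths, and take the cube root of width squared times height.

The basis for this choice is narrow, and red cell membranes may differ. Each date therefore has to agree reasonably with its own micrographs. If either lacks its large vesicles, I need a different support before saying anything about storage.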